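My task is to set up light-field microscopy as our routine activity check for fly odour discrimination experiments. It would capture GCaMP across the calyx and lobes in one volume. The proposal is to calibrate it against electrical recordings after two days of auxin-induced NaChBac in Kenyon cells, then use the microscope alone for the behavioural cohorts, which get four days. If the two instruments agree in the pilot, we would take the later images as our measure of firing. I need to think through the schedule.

The calibration falls on the wrong day. After two days of adult NaChBac expression, Kenyon cell spiking is suppressed and overall calcium responses in axons and dendrites drop along with it, so I would expect the pilot to look reassuring. By four days those calcium responses resemble controls, while spiking is still strongly suppressed and olfactory learning is impaired. Agreement on one schedule therefore validates nothing on the other. Capturing the whole volume at once won't help, because the indicator still senses calcium, and calcium entry doesn't require a spike.

I therefore need to set aside flies from the four-day behavioural cohorts, together with flies that lack the channel and have had the same auxin treatment. In each group I'll record from somata in whole-cell mode in the living fly. With the cell held at about −60 mV, I'll inject steps lasting one second, starting at −40 pA and rising by 10 pA to +100 pA. Then I'll tally the quick, narrow spikes at each step, leaving out the slow plateau depolarisations. The spikes are small enough that I must inspect the traces myself. Comparing the two groups' counts at matching currents answers the excitability question.

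For any cohort I can't patch, the useful place to image is the cell-body layer, on a microscope that resolves individual somata. I'll compute (F − F0)/F0, with F0 as the pre-odour baseline, and take the mean across several odours and all somata, keeping the nonresponders in. This measure falls with two-day, four-day and lifelong expression. I can use it only to look for a deficit, though. Synaptic input and calcium entering without spikes contribute too, so an unchanged or larger mean would leave firing undetermined.

I'll ask to move the electrical recordings to day four and to repeat them whenever we change the induction period.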